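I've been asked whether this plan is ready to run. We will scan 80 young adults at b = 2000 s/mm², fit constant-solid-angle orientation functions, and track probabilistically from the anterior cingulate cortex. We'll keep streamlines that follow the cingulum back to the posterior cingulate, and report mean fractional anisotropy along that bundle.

The seed makes me pause, because it sits beside some very large tracts. A tracker favours the strongest local orientation, so a thin pathway that has to cross a thick one can be swept off course. That is how human tractography often loses the cingulate's lateral routes to the insula and ventrolateral prefrontal cortex. For those, I would consider dividing each direction's amplitude by its across-participant standard deviation in the crossing region.

But the loss requires my target to be the weaker party at a crossing. Mine is the cingulum, one of the front-to-back bundles that do the sweeping, and I am following it lengthwise. The locally dominant direction is the one I want.

So the plan is ready. I'll leave the orientation functions unmodified, track with our usual settings, select with the posterior cingulate mask, and average anisotropy along the bundle.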